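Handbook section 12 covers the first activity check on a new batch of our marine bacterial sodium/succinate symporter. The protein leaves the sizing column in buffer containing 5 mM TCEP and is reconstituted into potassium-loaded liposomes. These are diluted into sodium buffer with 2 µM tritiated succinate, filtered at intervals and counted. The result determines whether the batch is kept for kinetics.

Most people simply keep the column's reductant concentration in the assay. That can leave a good batch reading near background, because TCEP is a tricarboxylate and can inhibit a succinate transporter even though it looks too large to fit.

1. List all ingredients with at least two acidic groups, including carryover. Assume that those at millimolar levels inhibit until tested, since a thousandfold excess makes weak binding count.
2. Leave out reductant where possible. If it is needed, begin with 5 mM β-mercaptoethanol, which has no carboxylates, or cap TCEP at 0.5 mM.
3. Titrate each suspect beside additive-free samples and empty liposomes, and accept only levels that preserve the initial rate. The suggested cap derives from just one transporter.
4. Equalise final pH, sodium and potassium, because TCEP hydrochloride is acidic and neutralising it adds cations.
5. Compare TCEP with equimolar β-mercaptoethanol, since a redox effect would be expected with both.
6. Raise succinate in an inhibited sample, because competition should ease with more substrate.

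Never discard a batch that has been assayed only in 5 mM TCEP.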